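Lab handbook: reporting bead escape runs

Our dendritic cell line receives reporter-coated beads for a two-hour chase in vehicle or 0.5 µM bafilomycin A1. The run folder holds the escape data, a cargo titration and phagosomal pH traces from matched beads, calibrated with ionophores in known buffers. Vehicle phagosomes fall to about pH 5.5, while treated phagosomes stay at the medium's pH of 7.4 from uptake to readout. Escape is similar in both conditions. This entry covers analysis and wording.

Read this comparison at face value. Unchanged escape under bafilomycin misleads when the drug leaves a mild pH drop that could still release cargo. Here, calibrated traces show full neutralisation for the entire assay, so that concern does not apply and the usual analysis can proceed.

1. File the pH traces with the escape results, checking the dose and times as you label them. Laboratories have mixed experience of how completely bafilomycin works, which is why the measurement in our own cells is the one to cite.

2. Gate on live, single cells containing one internal bead. This keeps the amount of cargo comparable and prevents a difference in uptake from looking like a difference in escape.

3. Set the positive gate on the reporter-free control and apply it to both conditions. A shared boundary ensures that a responding cell means the same thing in each sample.

4. Subtract the vehicle percentage from the bafilomycin percentage within each independent experiment. Report the mean difference and its confidence interval, because pairing accounts for daily variation and the interval shows how large an effect remains plausible.

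5. Read the smallest detectable reduction from the cargo titration. The percentage of responding cells can change much less than the amount delivered, so readers need this limit to judge a negative result.

6. Plot the pH time course beside the escape comparison. No ammonium chloride arm is needed for this conclusion, since there is no remaining acidification for it to remove, and it would bring its own effects on swelling and trafficking.

7. State the result directly: "Bafilomycin A1 prevented phagosome acidification throughout the assay without detectably reducing escape. Acidification is therefore dispensable for escape within the sensitivity of this assay." Name the line, cargo and chase length, because those are the conditions that the measurements cover.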